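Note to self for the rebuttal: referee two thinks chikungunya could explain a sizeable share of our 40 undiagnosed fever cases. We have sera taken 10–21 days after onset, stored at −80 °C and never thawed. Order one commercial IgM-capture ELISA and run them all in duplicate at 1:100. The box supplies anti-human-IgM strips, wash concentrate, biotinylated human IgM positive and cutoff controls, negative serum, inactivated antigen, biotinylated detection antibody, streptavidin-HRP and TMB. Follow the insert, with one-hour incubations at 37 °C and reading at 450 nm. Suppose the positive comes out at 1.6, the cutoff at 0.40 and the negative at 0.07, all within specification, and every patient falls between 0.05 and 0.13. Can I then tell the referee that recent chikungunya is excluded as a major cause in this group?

Let's start with whether a true case should be positive in these samples. By 10 to 21 days, most chikungunya patients have readily detectable IgM, and it keeps well at −80 °C without thawing. A 1:100 dilution is ordinary, and the capture format washes away competing IgG. We might miss an occasional patient, but those factors would not hide a sizeable share of 40.

Now let's follow a patient's antibody through the well. It is caught by anti-IgM, then has to bind the viral antigen, which has to bind the biotinylated detection antibody. Only then does streptavidin-HRP have anything to hold. The positive and cutoff controls have an easier route, because their IgM already carries biotin. Once captured, they can bind streptavidin-HRP directly, whether or not the antigen and detection antibody work, or were even added.

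So our 1.6 and 0.40 show that the capture strips, conjugate and TMB work, and our 0.07 shows that background is low. If the antigen had deteriorated or the detection antibody were inactive, we could get those same three values, with every patient between 0.05 and 0.13. We would also get them if all 40 were truly negative. Duplicates cannot separate these explanations because they share the reagents. We have no evidence that the kit is faulty, and the patients may well be negative, but passing its specifications leaves the chikungunya-specific steps untested.

We therefore cannot claim exclusion from that run alone, and I am sure of that given the controls as described. We should obtain a confirmed chikungunya IgM-positive patient serum, unlabelled and preferably of modest titre, and run it at 1:100 on the same plate with the same reagents. If it reads clearly above the cutoff while our patients stay flat, we can tell the referee that recent chikungunya is very unlikely to be a major cause, since zero of 40 gives a one-sided 95% upper limit of about 7%, before allowing for imperfect sensitivity.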